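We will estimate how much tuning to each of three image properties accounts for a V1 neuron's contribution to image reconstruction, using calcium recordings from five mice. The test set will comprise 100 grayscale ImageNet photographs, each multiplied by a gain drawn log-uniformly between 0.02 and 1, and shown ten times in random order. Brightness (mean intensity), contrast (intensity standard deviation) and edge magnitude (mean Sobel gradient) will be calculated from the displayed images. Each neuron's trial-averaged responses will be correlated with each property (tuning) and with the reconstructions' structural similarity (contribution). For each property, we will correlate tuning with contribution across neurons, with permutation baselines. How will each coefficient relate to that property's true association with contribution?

Multiplying an image by a gain multiplies its mean, standard deviation and mean Sobel gradient by that same factor. Our gains span fifty-fold, giving a coefficient of variation near 1, against perhaps 0.3 for each property among unscaled photographs. Gain will therefore dominate all three measures, producing correlations between them of roughly 0.8–0.9.

Each neuron's three tuning scores will consequently be nearly the same, and so will the three final coefficients. Each will mainly reflect sensitivity to gain, so a property with no association of its own could look as important as one that matters. If structural similarity also varies with gain, as is likely, tuning and contribution will be linked almost by construction. Permutation baselines will not correct this, because shuffling destroys the shared dependence too.

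We cannot read these coefficients as separate property effects. Before recording, we should drop the shared gain, vary mean, contrast and edge content as independently as possible, check their correlations in the displayed images, and fit all three jointly.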